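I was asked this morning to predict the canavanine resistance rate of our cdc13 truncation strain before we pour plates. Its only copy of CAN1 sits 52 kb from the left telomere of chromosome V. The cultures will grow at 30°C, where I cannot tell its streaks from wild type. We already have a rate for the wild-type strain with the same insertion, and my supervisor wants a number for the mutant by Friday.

My prediction is about four times the wild-type rate. Copying the wild-type number would assume that healthy streaks mean short resection in every cell. Yet a few cells can carry highly mutable single-stranded DNA past 70 kb without visibly slowing the population. Using 1 + p(h − 1), an illustrative exposed fraction p of 1% of surviving divisions and a relative mutability h of 300 would be enough.

That estimate is borrowed from a single allele on a single arm, so I need to test it. I will look for Ddc1 foci and build matched strains with CAN1 at 100 kb, since the excess should be gone by about 90 kb. From 23°C stocks, I will grow twelve cultures of each at 30°C and select at 23°C, plating an extra dilution to keep colonies countable.

Mutant frequency f and final cell number N give the rate through μ = f/ln(Nμ). I will compare medians with 95% confidence intervals, then see whether deleting REV3 removes any increase.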